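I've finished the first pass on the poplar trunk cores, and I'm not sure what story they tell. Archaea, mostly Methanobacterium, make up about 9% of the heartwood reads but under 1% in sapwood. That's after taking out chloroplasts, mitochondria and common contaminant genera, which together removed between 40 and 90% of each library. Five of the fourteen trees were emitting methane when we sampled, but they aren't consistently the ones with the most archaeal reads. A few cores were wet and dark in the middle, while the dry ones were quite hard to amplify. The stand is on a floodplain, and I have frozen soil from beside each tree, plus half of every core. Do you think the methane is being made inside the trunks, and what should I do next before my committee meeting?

Production inside the trunks is my best bet, since Methanobacterium is a familiar inhabitant of wet poplar heartwood. However, floodplain trees also vent soil methane, and DNA doesn't show activity. The mismatch with emissions isn't surprising, because flux also depends on transport and oxidation, and your percentages are shaky after such heavy filtering.

Before the meeting, plot archaeal share and flux against wet versus dry cores, and compare exact variants in the unfiltered libraries with your blanks, especially for the dry cores. Methanogens can appear in extraction blanks, and contaminant lists mainly cover bacteria, so passing your filter doesn't show they came from the wood. If you have no blanks, run some with the same kit lot and primers, and sequence them even without a band.

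Then run mcrA qPCR on heartwood, sapwood and soil alongside the blanks, reporting copies per gram dry weight and checking inhibition with a spike. Sequence the soil too if time allows. Abundant heartwood methanogens, with variants scarce in soil and absent from blanks, would support a resident population.

The most direct test is to seal fresh heartwood, sapwood and soil in separate vials under nitrogen, with autoclaved controls, and follow methane for one to two weeks. Flush again after the first day so that trapped gas doesn't pass for production. Your frozen halves are a fallback, but a negative from them would mean little.

If time is short, prioritize the qPCR and present internal production as your hypothesis, soil transport as the alternative, and incubations as the next experiment.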